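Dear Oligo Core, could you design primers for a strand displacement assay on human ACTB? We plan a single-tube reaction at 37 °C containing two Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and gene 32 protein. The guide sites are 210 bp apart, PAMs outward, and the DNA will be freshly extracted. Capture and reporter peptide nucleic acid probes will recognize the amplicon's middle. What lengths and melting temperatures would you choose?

Most clients ask first about false signal from primer dimers, but your probes read a central sequence that dimers won't contain.

Our starting point is that your polymerase will share its template with tightly bound proteins. When synthesis runs into an occupied site, the product can end there. A melting temperature worked out from the reference sequence then describes a duplex that cannot form on that product, because part of one partner was never made.

For you, the likely obstacle is the Cas9 at the other end of the interval. It appears to stay put, leaving each first-round strand without the sequence that the opposite primer's flap segment would recognize. That primer must hang on by its 3′ overhang into the interval, while gene 32 protein loosens the pairing. If we simply matched the flaps and added a few bases, you could get only linear copying, and might discard two good guides.

We will specify each overhang to have a nearest-neighbor Tm above 50 °C with the rest of the primer left out of the calculation. That is the working rule for this enzyme mixture, and it usually means 15–25 bases. On its 5′ side will sit 16 flap-binding bases, whose Tm we won't try to optimize, preceded by the nicking-site tail. Expect 30–40 target-binding bases per primer, and start with each at 50 nM. Please send the full sequence between the protospacers, so that we can calculate both overhangs separately.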